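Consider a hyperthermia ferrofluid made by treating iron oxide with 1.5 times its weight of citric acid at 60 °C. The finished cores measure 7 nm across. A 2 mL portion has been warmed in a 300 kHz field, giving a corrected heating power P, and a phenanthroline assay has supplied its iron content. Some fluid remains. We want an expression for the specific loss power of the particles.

Acid etching splits the iron between surviving cores and dissolved or ultrasmall species, often about equally. The assay counts both pools, but essentially only cores supply P, so dividing by assayed mass understates their performance.

A frozen aliquot's background-subtracted moment at high field follows m(H) = σM + kH, because cores of mass M saturate while the remainder responds linearly. The zero-field intercept therefore gives M = m₀/σ, with σ about 50 A·m²/kg at this size.

Hence SLP = P/(M × heated volume/aliquot volume), with M converted to grams. As a cross-check, 0.70M divided by the aliquot's total iron should approach one for a citrate-free control.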